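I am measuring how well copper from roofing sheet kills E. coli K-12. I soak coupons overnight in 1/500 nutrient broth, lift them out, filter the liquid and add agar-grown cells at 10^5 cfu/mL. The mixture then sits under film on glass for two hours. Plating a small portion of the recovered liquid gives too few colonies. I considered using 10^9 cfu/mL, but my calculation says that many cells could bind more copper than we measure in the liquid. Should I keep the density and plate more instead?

The coupons leave the liquid before the cells enter it. Your bacteria therefore share a fixed amount of dissolved copper, and your calculation is a sound reason to avoid the dense suspension.

Such calculations can mislead when the film lies on copper metal. There, E. coli can show about the same log reduction across widely different densities, perhaps through continued ion release and contact killing, although findings differ between laboratories and need checking locally. On glass, nothing replaces the copper that your cells bind, so go ahead as you proposed.

1. Stay at 10^5 cfu/mL, with the same agar pre-culture and exposure time throughout.
2. Recover into full-strength nutrient broth, and confirm with a small inoculum that it stops the killing.
3. Collect the remaining recovery liquid on a membrane filter after your usual plating, and count the colonies that grow on it.
4. Calculate R = log10(control count / treated count) from whole-sample totals, using copper-free medium held on glass equally long.

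Report the cell density and dissolved copper concentration alongside R, since it may depend on both.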